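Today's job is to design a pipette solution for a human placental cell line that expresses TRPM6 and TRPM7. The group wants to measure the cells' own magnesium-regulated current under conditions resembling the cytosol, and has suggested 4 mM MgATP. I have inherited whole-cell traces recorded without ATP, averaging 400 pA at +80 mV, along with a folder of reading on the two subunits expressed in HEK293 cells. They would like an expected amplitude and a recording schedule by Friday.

The usual shortcut would be to keep 400 pA as my estimate, because overexpressed TRPM6/TRPM7 heteromers are reported to ignore MgATP. That fails for native current, where TRPM6 gives only partial protection. The working IC50 is about 3.2 mM with TRPM6 and 1.5 mM without it. A mixture of homomers and heteromers might explain the discrepancy, but nobody has settled that.

First, I will predict the plateau from I = I0 / (1 + ([MgATP]/IC50)^h), taking I0 as 400 pA, IC50 as 3.2 mM and h as 1.8. Assuming complete block at saturation, 4 mM leaves about 40%, or 160 pA. Going to 5 mM would leave about 30%. These parameters describe mouse trophoblast stem cells, so they are only a first guess for a human line. Scarce TRPM6 would mean still less current.

Second, I need to match the concentration to our purpose. Cytosolic MgATP is roughly 2–7 mM, so I will keep 4 mM and warn the group to expect smaller currents. If we only needed to supply kinases, I would try 1–2 mM with a positive control for signalling.

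Third, I will calculate and match free Mg2+ between solutions. It inhibits separately, with an IC50 around 0.6–0.7 mM, and matching it will not remove inhibition by MgATP.

Fourth, I will interleave nucleotide-free and 4 mM recordings, measuring after full development at around 400 seconds. I will read +80 mV because external divalent cations keep inward current tiny. If the ratio is far from 0.4, I will titrate MgATP and fit our own curve.

Fifth, I will base cell numbers and the schedule on the mean and variance at 4 mM, where leak and noise matter more.

Finally, I will confirm outward rectification and suppression by high internal Mg2+. Inhibition by MgATP would give me no grounds to conclude that these cells lack TRPM6.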